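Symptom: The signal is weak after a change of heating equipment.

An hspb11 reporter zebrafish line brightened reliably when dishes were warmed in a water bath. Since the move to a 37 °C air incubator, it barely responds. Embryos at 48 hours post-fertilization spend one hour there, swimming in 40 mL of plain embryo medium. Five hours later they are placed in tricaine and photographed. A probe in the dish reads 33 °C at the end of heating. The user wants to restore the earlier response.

The usual remedy is to correct heat delivery, and its weakness is that it overlooks anesthesia. This reporter appears to depend on muscle activity provoked by warmth, so embryos heated in tricaine can stay dim at exactly the right temperature. Here, however, the embryos swim in plain medium and meet tricaine only for photography. That is the correct order, and the low probe reading points to an ordinary heating fault.

Proceed with the usual fix. Air warms a large volume of liquid slowly, so return to the water bath or transfer embryos into medium already at 37 °C. Verify with a probe that the liquid holds that temperature for the full hour. Return the embryos to rearing temperature, then anesthetize and photograph them 4–5 hours later as before.

Measure 20–30 heated embryos and as many unheated siblings with matching orientation and exposure. Divide the heated group's mean trunk fluorescence by that of the siblings. A ratio clearly above one shows that the assay is working again. The anesthesia schedule needs no change.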